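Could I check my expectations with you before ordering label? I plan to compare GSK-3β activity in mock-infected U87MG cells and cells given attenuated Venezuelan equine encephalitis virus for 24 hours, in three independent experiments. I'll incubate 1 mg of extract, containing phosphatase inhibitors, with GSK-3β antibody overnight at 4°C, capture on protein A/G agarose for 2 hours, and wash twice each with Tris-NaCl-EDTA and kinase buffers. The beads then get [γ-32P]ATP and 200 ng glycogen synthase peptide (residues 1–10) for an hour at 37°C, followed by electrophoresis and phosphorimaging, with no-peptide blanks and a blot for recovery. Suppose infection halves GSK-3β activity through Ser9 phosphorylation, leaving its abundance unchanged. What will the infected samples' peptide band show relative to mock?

Let's follow what has to happen for half the activity to give half the band. The Ser9 phosphate must survive the immunoprecipitation, which is reasonable in the cold with phosphatase inhibitors, and GSK-3β must be what labels the peptide.

So we should draw the substrate. GSK-3β strongly prefers a serine or threonine four residues before one that is already phosphorylated. In glycogen synthase, its targets lie near the C terminus, around residues 641 to 653, and are primed by CK2. Residues 1–10, usually sold as PLSRTLSVSS, come from the opposite end. They contain site 2, a target of kinases such as CaMKII, PKA and PKC, and carry no priming phosphate. We should expect very little labeling by GSK-3β. Moreover, phosphorylated Ser9 inhibits by occupying the pocket that binds the priming phosphate, so trace activity on an unprimed peptide needn't faithfully report that inhibition.

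Now we can weigh kinases carried along on the beads. With a good substrate, a little contamination after four washes would probably be minor. Here we start with 1 mg of extract, wash gently, and allow an hour with a peptide that other kinases much prefer, so they could supply most of the signal. The no-peptide blank won't expose that, and the blot will only confirm equal GSK-3β recovery.

We therefore shouldn't expect the infected band to be half of mock. Most likely we'll see weak, similar bands, or none, and any difference could reflect other kinases responding to infection. Before ordering label, we should switch to a primed substrate such as phospho-glycogen synthase peptide-2, add a control IgG precipitation, and confirm that CHIR99021 in the reaction abolishes the signal. With a reaction time in the linear range and capture on P81 paper or a peptide-resolving gel, we could then expect roughly half the mock signal.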